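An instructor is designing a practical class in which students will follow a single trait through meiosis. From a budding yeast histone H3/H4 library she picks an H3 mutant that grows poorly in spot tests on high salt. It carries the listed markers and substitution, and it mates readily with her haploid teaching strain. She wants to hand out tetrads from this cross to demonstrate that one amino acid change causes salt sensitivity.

**Question 1. What should she check before preparing the tetrads, and why is successful mating not enough?**

She should check ploidy. A stock that has doubled its genome retains its mating type and markers. With a haploid partner it forms a triploid, whose spores often die from unbalanced chromosome sets. She can compare its DNA content with known haploids and diploids by flow cytometry. Growing haploids show 1C and 2C peaks, while diploids show 2C and 4C. Alternatively, she can dissect a trial cross to wild type alongside a control cross. Extensive death unrelated to genotype points to a ploidy problem and calls for rebuilding.

**Question 2. If the stock is haploid, how does she establish that the substitution causes the trait?**

She still needs to make the mutant anew, because more spot tests would carry along any hidden mutation. She starts with a haploid that has one normal H3-H4 locus and a marker in place of the other. She introduces the differently marked mutant cassette, selects for it, and keeps colonies that have lost the resident marker. Flanking PCR and sequencing confirm the integration, and a cross brings in the deletion of the remaining normal locus. She makes her control by the same route with a wild-type cassette.

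After checking ploidy and promptly freezing stocks, she spots several independent isolates with and without salt. Finally, she crosses them to a partner that also lacks the second locus. Sensitivity that appears in the isolates and travels with the allele justifies her lesson.

**Question 3. Suppose she first tries a shortcut, swapping the mutant plasmid for the covering wild-type plasmid in a haploid lacking both loci. Would normal growth on salt disprove the library result?**

It would not, because extra plasmid copies can change a phenotype. Host background and acquired mutations could also explain the difference, and rebuilt mutants can be either healthier or sicker than the original. Until the integrants have been tested, her handout should say only that the library strain is salt-sensitive.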